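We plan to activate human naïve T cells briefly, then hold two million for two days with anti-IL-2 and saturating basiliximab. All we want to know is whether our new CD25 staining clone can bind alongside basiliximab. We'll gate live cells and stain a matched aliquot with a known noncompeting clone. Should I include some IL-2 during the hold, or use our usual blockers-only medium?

You are withholding a survival factor for days, so expect some death. That spoils an experiment when the answer depends on how many cells remain, or which ones. Late division estimates are vulnerable in this way, which is why those assays include about 30 U/mL IL-2 with the blockers, sustaining the cells without prolonging division.

Your question, though, is whether two antibodies can occupy one protein together. Losing other cells from the well cannot change that, and your reference clone will show whether the survivors carry CD25.

Stay with the usual medium. Stain both aliquots and compare their live gates. Clear, specific staining with the new clone would mean that you can use it in basiliximab's presence.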